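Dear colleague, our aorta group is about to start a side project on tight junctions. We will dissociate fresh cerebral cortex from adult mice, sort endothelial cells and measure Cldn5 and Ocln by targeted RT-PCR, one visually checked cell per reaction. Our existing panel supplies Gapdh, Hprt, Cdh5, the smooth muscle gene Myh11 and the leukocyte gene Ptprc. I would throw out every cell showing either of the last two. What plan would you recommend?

Use the rule you propose. It fails in your group's usual material, fresh mouse aortic endothelium, because this assay finds weak Myh11 across that entire population and every cell gets rejected. Cortex gives you brain endothelium, and in mice around eighty percent of those sorted cells carry no other lineage's marker.

Require Gapdh and Hprt to show usable RNA, and Cdh5 to show endothelial identity. Remove anything positive for Myh11 or Ptprc at any level, then go straight on to Cldn5 and Ocln.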